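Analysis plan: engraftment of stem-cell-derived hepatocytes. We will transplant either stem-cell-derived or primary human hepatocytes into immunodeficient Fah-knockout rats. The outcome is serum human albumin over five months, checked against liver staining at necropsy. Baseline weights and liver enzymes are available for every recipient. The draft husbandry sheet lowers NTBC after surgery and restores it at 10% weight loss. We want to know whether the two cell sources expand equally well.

The 10% trigger threatens this comparison, because rat weight reflects liver injury poorly and late rescue would remove recipients before month five. Both arms will instead alternate 7 days at 0.2 mg/L NTBC with 4 days at 5 mg/L, beginning a week before transplantation. Clinical decline may shorten a low-dose phase, but nothing will lengthen one, since nine-day phases can kill roughly half. Support for these timings is thin, so we will first check survival, enzymes and fibrosis over repeated cycles in untransplanted rats. Deaths and early rescues will be reported by arm.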